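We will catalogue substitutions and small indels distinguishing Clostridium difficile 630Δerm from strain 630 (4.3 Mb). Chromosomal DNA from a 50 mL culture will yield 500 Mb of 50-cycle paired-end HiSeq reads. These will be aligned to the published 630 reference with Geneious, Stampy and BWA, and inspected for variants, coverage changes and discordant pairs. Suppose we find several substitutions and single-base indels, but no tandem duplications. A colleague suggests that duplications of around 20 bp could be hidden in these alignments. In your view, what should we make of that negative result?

Your 500 Mb gives roughly 115-fold coverage, so a duplication would almost certainly be sequenced. The question is whether its evidence survives alignment. Reads that do not cross the junction between the copies match the reference perfectly. A read containing both 20-base copies has only ten bases left for flanking sequence, so opening a 20-base gap usually scores worse than clipping. Junction reads therefore tend to be clipped, left unmapped or given spurious mismatches and small indels. Stampy may recover some, but all three aligners face the same short anchors.

Your other checks offer little protection. A 20-base shift lies within the usual spread of insert sizes, so pairs remain concordant, and a coverage bump that narrow is easily overlooked amid the uneven depth of an AT-rich genome.

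Your colleague is right: the negative result does not exclude duplications of this size, although well-supported, isolated substitutions and single-base indels should stand. Assemble the reads de novo, including unmapped ones, and inspect clusters of clipped reads or variants, confirming candidates by PCR and Sanger sequencing. Before claiming absence, run simulated reads carrying 20 bp duplications through your pipeline, or use longer reads.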